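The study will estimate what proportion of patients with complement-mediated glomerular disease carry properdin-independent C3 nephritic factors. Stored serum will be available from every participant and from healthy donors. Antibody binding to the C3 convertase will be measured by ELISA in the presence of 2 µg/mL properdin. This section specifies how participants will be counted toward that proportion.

Classification will rest on paired functional assays. Counting ELISA positives would inflate the estimate, because most inhibited sera retain detectable binding at this concentration. Functional testing of unblocked serum alone would record those same sera as negative.

Sera diluted 1:1 in normal serum will undergo two-step rabbit erythrocyte hemolysis with and without Salp20 (6.25 µg/mL of undiluted serum). Activity relative to matched pooled serum will be scored at 50 and 60 minutes under blockade, and otherwise at 30 and 40. Condition-specific cutoffs will equal the donor mean plus three standard deviations after outlier exclusion.

A secondary analysis will measure binding at zero and 0.5–4 µg/mL properdin. Signals will be corrected for C3b-only wells, normalized to zero properdin, and fitted with three-parameter logistic curves. Inhibited antibodies, which may compete for properdin's site, lose binding more readily than independent ones. Curves will be compared with functionally typed references, without a fixed threshold.

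Sera active only with Salp20 will be classed as inhibited, and those active only without it as dependent. Only sera active in both conditions will enter the numerator.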